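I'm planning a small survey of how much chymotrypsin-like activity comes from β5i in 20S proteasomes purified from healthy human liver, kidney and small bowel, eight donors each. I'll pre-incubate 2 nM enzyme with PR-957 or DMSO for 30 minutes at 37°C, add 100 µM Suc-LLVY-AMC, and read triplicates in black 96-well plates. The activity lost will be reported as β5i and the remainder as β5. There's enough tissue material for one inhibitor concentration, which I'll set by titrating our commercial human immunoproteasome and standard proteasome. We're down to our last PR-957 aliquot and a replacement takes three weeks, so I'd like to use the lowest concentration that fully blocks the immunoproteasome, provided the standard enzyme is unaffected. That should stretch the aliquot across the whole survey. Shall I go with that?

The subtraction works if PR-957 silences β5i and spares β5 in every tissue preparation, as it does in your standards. Do those two standards cover the particles in your samples? Liver, kidney and small bowel also contain intermediate proteasomes, in which β5i sits beside standard catalytic subunits. Your titration says nothing about them, and the lowest effective dose leaves no room for any that react more slowly. Their surviving β5i would be counted as β5, and a single concentration couldn't reveal it.

That establishes a gap in the calibration, but not whether it matters. A small amount of experimental data points to what reasoning could not: the β1–β2–β5i form needs more PR-957 for full inhibition than immunoproteasome does. The cause is uncertain, but your minimal dose would tend to underestimate β5i.

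The saving is also tiny. Your 24 samples in triplicate need 72 treated wells. Assuming 100 µl each, even 1 µM uses only 7.2 nmol, which is under 1 µl of a typical 10 mM stock. Check that your aliquot holds this much plus enough for titration.

I would not use the minimum. Titrate from about 10 nM to 10 µM under your survey conditions, and take the highest concentration that spares the standard enzyme, which may be near 1 µM. Report the activity lost as a lower bound on β5i, since the remainder could still include incompletely inhibited intermediates.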